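A cell sorter's natural assumption is that a dark cell lacks the protein being reported. Yet soon after a mouse heart attack, a fluorescent reporter misses most fibroblasts containing the activation protein αSMA, probably because it lags behind. Agreement is good later, so a late validation would mislead me about an early harvest.

I also read about cultured cells given three or more premixed plasmids. Many that express one fail to detectably express all the others, for unknown reasons, so a single marker overcounts the complete cells. In both cases, one reassuring reading is stretched over things it never measured.

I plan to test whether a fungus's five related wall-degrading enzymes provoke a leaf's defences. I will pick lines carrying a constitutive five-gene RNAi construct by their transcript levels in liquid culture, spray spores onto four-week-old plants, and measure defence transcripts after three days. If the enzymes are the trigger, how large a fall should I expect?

I would be stretching a reading too, and members that a treatment misses can sustain the whole group's output. My flask is the reporter's late validation, and my five genes, like the plasmids, needn't behave together, though the mechanisms differ. Defence might barely fall even if the enzymes do trigger it, and I could discard a correct idea.

I can't predict the size from culture, because targets silenced there can escape in leaves or rise above wild type. So I'll put the candidates on plants first, beside wild type and empty vector, in triplicate. I'll measure every target early and at three days, normalize to fungal references, and choose lines on those results.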